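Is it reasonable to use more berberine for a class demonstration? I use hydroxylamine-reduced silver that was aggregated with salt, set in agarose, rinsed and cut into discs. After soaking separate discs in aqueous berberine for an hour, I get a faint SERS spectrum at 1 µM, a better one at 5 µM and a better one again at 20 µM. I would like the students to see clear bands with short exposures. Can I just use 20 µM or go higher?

Extend your series upwards and pick the lowest concentration that gives clear bands at the exposure you want. Try 20, 50 and 100 µM on fresh discs, with the same soaking time and laser settings. Subtract the baseline, integrate 1242-1308 cm⁻¹ and average several spots per disc, since gels can be uneven. Include a disc soaked in water so that you can recognise background bands.

Adding more does cause trouble when berberine is mixed into free silver colloid and is the only thing aggregating it. The dose then decides which aggregates form, so the signal peaks near 1 µM and is several times weaker at 10-100 µM. In that situation you would search for the peak, guided by the strength of the extinction band near 700 nm.

Your aggregates were formed with salt and locked in agarose before they met any berberine. Raising the dose mainly fills sites on existing structures, which fits the steady rise you see. Expect the signal to level off eventually. If 20 µM already looks clear, use it.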